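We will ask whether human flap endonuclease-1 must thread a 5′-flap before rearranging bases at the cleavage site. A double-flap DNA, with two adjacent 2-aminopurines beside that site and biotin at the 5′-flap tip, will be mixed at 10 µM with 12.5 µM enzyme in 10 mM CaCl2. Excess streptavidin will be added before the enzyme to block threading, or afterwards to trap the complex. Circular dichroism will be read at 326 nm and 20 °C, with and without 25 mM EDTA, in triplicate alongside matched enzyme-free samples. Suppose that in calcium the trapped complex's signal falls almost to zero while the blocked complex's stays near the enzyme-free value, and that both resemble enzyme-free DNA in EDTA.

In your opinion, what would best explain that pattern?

The signal at 326 nm reports coupling between the two stacked 2-aminopurines, with little contribution from either protein or the ordinary bases. Its near disappearance therefore indicates a large change in their stacking or relative orientation. Calcium occupies the metal sites without supporting appreciable cleavage, so this change occurs in intact DNA.

The order of addition gives the comparison its meaning. Streptavidin is too large to pass through the enzyme's helical arch. Added first, it prevents the flap from threading, whereas added afterwards it holds an already threaded flap in place. The enzyme binds mainly through the duplex arms and the 3′-flap, so at these micromolar concentrations the blocked substrate should still be largely bound.

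Could biotin itself hinder threading or distort the DNA? To explain the pattern, it would have to act differently in the two complexes, yet both contain the same biotinylated DNA, as do the enzyme-free references. Any intrinsic effect on the spectrum is shared. Moreover, the trapped sample loses almost all its signal, which shows that nearly all the tagged DNA can reach the rearranged state. The small tag at the flap tip does not alter the interpretation.

The EDTA samples identify a second requirement. At 25 mM, EDTA is sufficient to chelate the 10 mM calcium. The trapped flap should remain threaded, yet its signal resembles that of free DNA, so threading alone does not produce the rearrangement.

The best explanation is that FEN1 needs both a threaded 5′-flap and active-site divalent metal ions to rearrange the bases at the cleavage site. Blocked substrate binds but retains its ordinary local stacking, while threaded substrate in calcium adopts the distorted conformation that precedes cutting.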